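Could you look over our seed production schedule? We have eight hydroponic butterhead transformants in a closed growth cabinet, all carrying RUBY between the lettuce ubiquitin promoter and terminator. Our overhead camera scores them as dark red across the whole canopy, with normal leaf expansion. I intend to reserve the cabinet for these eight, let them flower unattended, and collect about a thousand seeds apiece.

Make room for wild-type plants, sown at intervals so that their flowering overlaps. Your camera's color score is the warning: lettuce this red may self only 0–50 seeds despite normal growth and yellow pollen, apparently because it is male sterile. From the day flowering begins, rub wild-type pollen onto the stigmas, label those heads, and collect them about two weeks later. Expect tens of progeny per line. Evidence is limited, so leave some heads to self as a check. For plentiful seed, rebuild with the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator.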